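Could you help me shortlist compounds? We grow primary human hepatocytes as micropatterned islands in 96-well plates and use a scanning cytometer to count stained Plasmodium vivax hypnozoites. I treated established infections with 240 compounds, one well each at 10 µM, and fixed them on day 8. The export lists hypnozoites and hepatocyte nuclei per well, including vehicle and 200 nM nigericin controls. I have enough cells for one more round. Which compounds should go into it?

Reserve space for two groups: nontoxic compounds exceeding about 75% inhibition, and compounds that removed roughly 20% or more of the hepatocyte nuclei, whatever their parasite counts. Inhibition is 100 × (vehicle − test)/(vehicle − nigericin).

The second group is easily overlooked. Your cytometer counts a damaged hypnozoite until it has been cleared, and clearance appears to need a healthy hepatocyte. A compound that works at 1 µM but injures cells at 5 µM can therefore leave a normal count at 10 µM.

Run twelve threefold dilutions from 50 µM in duplicate, counting nuclei again. If that will not fit, test the toxic group at 1 and 0.1 µM. Expect most to be nonselective, although the yield is unknown.

For full curves, report the concentration causing 20% nuclei loss. Omit points showing both toxicity and rising parasite counts from the fit, but plot them. Keep compounds that reproducibly inhibit without nuclei loss.

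This rebound is known from one platform, so check whether it accompanies host damage on your islands.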